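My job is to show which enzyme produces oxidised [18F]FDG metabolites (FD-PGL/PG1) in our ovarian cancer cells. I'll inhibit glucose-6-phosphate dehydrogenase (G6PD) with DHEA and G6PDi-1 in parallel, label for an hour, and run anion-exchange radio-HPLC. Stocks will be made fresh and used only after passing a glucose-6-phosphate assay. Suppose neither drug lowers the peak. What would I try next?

Degraded drug would be everyone's first guess, but fresh, tested stocks rule that out.

What does passing that test mean, though? It certifies inhibition with one substrate, and I am watching another. Changing the substrate may change what a bound drug does, and treated cells may also feed or drain the product pool differently.

With FDG, both compounds can drive uptake and FD-PGL/PG1 upwards, even where the metabolite largely depends on G6PD. I could end up crediting hexose-6-phosphate dehydrogenase (H6PD), whose knockdown may barely touch it. The literature is divided, so I need an answer from our own cells.

My next step would be separate G6PD and H6PD knockdowns, with blots for both at roughly 72 hours, assigning the peak only where it falls. I'd also run lysates with 30 mM FDG-6-phosphate and 0.6 mM NADP+, with and without each drug, beside the usual reactions. A flat baseline there wouldn't exclude G6PD in cells, and I won't let the glucose-6-phosphate result dictate which way the tracer ought to move.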